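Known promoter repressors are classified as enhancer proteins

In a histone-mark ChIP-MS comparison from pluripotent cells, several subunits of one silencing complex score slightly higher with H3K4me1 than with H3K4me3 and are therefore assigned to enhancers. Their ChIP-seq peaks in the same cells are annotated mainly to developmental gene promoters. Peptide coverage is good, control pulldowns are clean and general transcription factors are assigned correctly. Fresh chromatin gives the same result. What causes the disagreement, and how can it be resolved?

The likeliest cause is that the complex spreads around bivalent promoters, as Polycomb does. A pulldown reports the marks across all the chromatin a protein occupies, however its peaks are annotated, and these broad regions carry similarly low levels of H3K4me3 and H3K4me1. Expect near ties, with PRC2 leaning slightly towards H3K4me1, while PRC1 subunits can fall on the promoter side. Both datasets can be right, and the fault lies in treating H3K4me1 as unique to enhancers. Subunits and fresh preparations agree because they sample the same regions.

To check, plot H3K4me1, H3K4me3, H3K27ac and H3K27me3 ChIP-seq signal over the complex's full bound regions and several kilobases of flank, alongside active promoters and enhancers. Public data from similarly cultured cells will do. Separate promoter peaks from distal ones, because a second contributor could be real binding at poised enhancers, which nearest-gene annotation can hide. If most binding lies in H3K27me3 domains around start sites, with both H3K4 marks low, you have your explanation. Without suitable tracks, use ChIP-qPCR at a few loci of each class.

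Then change the classification rule. Flag every PRC1 and PRC2 subunit's call as unreliable, whichever way it leans. For other proteins, require a reproducible difference larger than the margins of your known wrong calls, say twofold to start, and leave smaller ones unassigned. Reserve the active enhancer label for proteins also enriched with H3K27ac, and add an H3K27me3 pulldown if you want a repressed class, although that will not separate bivalent promoters from poised enhancers.

For these subunits, keep the measured ratios and annotate the location from ChIP-seq. There is no need to repeat the existing pulldowns.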